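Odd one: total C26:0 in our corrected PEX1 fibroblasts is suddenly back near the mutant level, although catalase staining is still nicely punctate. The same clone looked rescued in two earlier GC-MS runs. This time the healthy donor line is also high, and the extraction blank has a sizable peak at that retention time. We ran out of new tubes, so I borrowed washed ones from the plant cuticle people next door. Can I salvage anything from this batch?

The borrowed tubes are the likely culprit, since plant waxes contain C26:0 and survive ordinary washing. The high blank and donor, with punctate catalase, argue against lost rescue.

- Confirm by running full blanks in borrowed and new tubes. Long alkanes and C28/C30 acids point to wax. If both blanks are high, inject solvent to check carryover, then replace reagents.
- Salvage any pellets or extract that never touched those tubes, using new glass and PTFE-lined caps. Retained, unhydrolyzed extract could still give C26:0-lysoPC by LC-MS/MS, which wax shouldn't contribute.
- Keep other analytes only where blanks are clean, checking C22:0 and C24:0 especially.

Don't report this batch's C26:0 or its ratios, even after blank subtraction, because contamination varies between tubes. If nothing clean remains, harvest all three lines again.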